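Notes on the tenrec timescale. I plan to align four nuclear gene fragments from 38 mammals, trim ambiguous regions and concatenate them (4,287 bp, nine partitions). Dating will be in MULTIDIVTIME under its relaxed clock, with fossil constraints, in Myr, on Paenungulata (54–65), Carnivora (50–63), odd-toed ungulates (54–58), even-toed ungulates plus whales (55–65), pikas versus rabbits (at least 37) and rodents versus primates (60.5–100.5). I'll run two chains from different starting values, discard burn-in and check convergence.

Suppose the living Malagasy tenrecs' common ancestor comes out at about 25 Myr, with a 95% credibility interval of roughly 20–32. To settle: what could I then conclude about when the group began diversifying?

The main thing that could move this date is a faulty calibration. MULTIDIVTIME treats the bounds as hard, so a misdated or misplaced fossil can pull other nodes with it, and two chains would converge happily on the same biased answer. Here, however, there are six constraints spread across separate lineages, five of them bounded on both sides. One bad constraint would have to work against the rest, and the relaxed clock would absorb part of the conflict as a local rate change. Paenungulata matters most because it is the closest to tenrecs, but even a 10% error there, passed on in full, would shift 25 Myr by only about 2.5 Myr. Moving the estimate outside the stated interval would take a shift of roughly 20–30%, which is unlikely from any one of these constraints. Dropping each in turn would document this cheaply.

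A second risk is that all the calibrations lie outside tenrecs, whose small bodies and short generations may go with faster substitution. A strict clock could then overestimate their age substantially. The relaxed clock allows rates to differ among lineages, and 4,287 bp gives reasonable information on branch lengths, so the remaining error is more likely to be a few million years than a different timescale. The interval nevertheless remains conditional on that rate model and the calibrations.

The supported conclusion is that the lineages leading to living Malagasy tenrecs began diverging about 25 Myr ago, in the late Oligocene, with a credible range of roughly 20–32 Myr, from the early Oligocene to the early Miocene. Provided the sampled species span the deepest split, this is the crown age of the living radiation. Arrival on Madagascar could have been considerably earlier, and any earlier branches that left no living descendants would be invisible to this analysis.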